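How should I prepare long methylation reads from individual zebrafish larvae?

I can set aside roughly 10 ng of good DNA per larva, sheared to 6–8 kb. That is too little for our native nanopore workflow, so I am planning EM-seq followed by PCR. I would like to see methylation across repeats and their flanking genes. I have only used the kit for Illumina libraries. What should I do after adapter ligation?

Denature in about 67% formamide at 80 °C before deamination, in place of the usual 20% at 85 °C. The usual conditions work, but with small amounts of long DNA they give less library and apparently more duplicates. Heat damage is the likely reason. A strand broken anywhere between its adapters drops out, however many PCR cycles you run.

Formamide lowers the melting temperature by around 0.6 °C per percentage point, so the increase easily makes up for the cooler block.

1. Carry out TET2/BGT protection and the bead cleanup.
2. Elute in just 6.6 µL. If you have already used more, concentrate the whole eluate, because taking a portion throws away unique molecules.
3. Mix in 13.4 µL formamide for a total of 20 µL.
4. Hold at 80 °C for 10 minutes, then move the tube straight to ice.
5. Add the deamination reagents to that tube, bringing it to 100 µL, and incubate as usual. APOBEC copes with the resulting 13.4% formamide, so you need no cleanup beforehand.
6. Purify, then amplify with a long-range polymerase that accepts uracil, such as KOD One.
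7. Deplete short products with 0.82–0.9 volumes of ProNex beads.

A read N50 near 5 kb is a reasonable expectation, provided the DNA was not already degraded. Judge success by duplicates and CpG coverage at equal depth, since raw output may dip even for a more complex library. Include an unmethylated spike-in, because missed deamination looks like methylation, and compare with short-read data if you have any.

The supporting evidence is narrow, and these settings may not be optimal. You can check them in zebrafish by dividing one extract between the two conditions and using identical cycle numbers. Definitely do that first if your kit has a different enzyme formulation or a smaller deamination volume.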